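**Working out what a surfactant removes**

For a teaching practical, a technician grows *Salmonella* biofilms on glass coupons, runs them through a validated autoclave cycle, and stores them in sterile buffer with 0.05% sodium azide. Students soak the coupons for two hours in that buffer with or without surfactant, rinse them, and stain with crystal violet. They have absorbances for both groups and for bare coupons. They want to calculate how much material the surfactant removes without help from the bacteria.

Crystal violet reports how much material remains attached, regardless of how the rest was lost. The calculation therefore follows from the possible routes of loss.

1. **Describe the signal.** Within the linear range, absorbance is A = b + kM, where b is the blank, M is attached material, and k is a staining constant.

2. **Account for the losses.** Buffer coupons lose material through soaking and rinsing. Treated coupons may additionally lose an amount D through direct action and an amount R through a cellular response. In this simple model, M(buffer) − M(treated) = D + R.

3. **Ask when R is zero.** In a living, established *Salmonella* biofilm, 0.05% azide would not ensure this. Suppression in dilute broth can take around 6% for 2 hours. One would have to titrate across 0.5–10% while following a luminescent reporter, maintain the chosen dose, and confirm that dispersal returns after washout.

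4. **Apply that condition here.** These coupons were autoclaved before treatment. Dead cells cannot mount a response, so R is already zero and the difference equals D. The azide serves only as a storage preservative, and the ordinary comparison is valid with no titration or higher dose.

5. **Cancel the constants.** Subtracting the bare-coupon reading removes b, and taking a ratio removes k. Thus, percent remaining = 100 × [A(treated) − b] / [A(buffer) − b]. Percent removed is 100 minus this value.

6. **Calculate and report.** Use the mean readings for each independently grown batch, then give the average percentage and its spread across batches. Thorough rinsing matters because residual surfactant can alter staining, and azide must be gone before any acidic solvent is added.

The students can report the result as removal that needs no bacterial activity. They should specify that it applies to autoclaved biofilms, since heat can change the matrix and its grip on glass.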